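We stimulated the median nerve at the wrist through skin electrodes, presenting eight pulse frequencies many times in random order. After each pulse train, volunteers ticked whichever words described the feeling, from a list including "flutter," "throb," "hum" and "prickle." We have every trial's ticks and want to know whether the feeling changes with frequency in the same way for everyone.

Each volunteer decided privately what the words meant, so every tick reflects both sensation and vocabulary.

Model person i's word proportions on felt trials at frequency f as pᵢ(f) = bᵢ + Wᵢs(f). Here s is the sensation, bᵢ holds baseline ticking rates, and Wᵢ translates sensation into words. Subtracting baselines removes bᵢ but leaves Wᵢ. Someone moving from "flutter" to "hum" therefore still correlates poorly with someone moving from "throb" to "prickle," even with identical s.

Now take the Euclidean distance between two frequencies within one person:

dᵢ(f,g) = ‖pᵢ(f) − pᵢ(g)‖ = ‖Wᵢ[s(f) − s(g)]‖.

If Wᵢ stretches all sensory directions by roughly the same factor cᵢ, this becomes approximately cᵢ‖s(f) − s(g)‖. Vocabulary survives only as a multiplier, which Pearson's r ignores.

So calculate each volunteer's 28 unique distances, omitting the zero diagonal, correlate them for every pair of volunteers, and average. High agreement means that the same frequencies feel relatively alike, without proving identical sensations. Equal stretching is an assumption and validation is thin, so check the distances against direct dissimilarity ratings.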